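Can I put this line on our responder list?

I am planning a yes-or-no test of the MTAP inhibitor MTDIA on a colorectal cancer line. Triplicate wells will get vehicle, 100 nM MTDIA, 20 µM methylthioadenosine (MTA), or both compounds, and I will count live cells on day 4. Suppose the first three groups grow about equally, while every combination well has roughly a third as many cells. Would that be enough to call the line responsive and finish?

The telling detail is that your combination wells would already be well below MTA alone. That is a positive result, and it is valid on day 4.

Assay length becomes a problem when someone sees no effect and concludes that a line is resistant. Prostate cancer lines supplied with MTA look unresponsive to MTDIA at four to six days, yet respond at nanomolar doses by day 12, even though a faster control line responds within the short assay. In your scenario there is no hidden response to wait for. Whatever delays it in those cells has not prevented you from seeing it in yours.

Your groups also support the usual reading. Normal growth with MTA alone shows that the supplement by itself does not explain the drop, and little effect from MTDIA alone fits the need for added MTA in culture.

Divide the mean combination count by the mean MTA-only count and report it with the replicate spread. With those numbers, finish on day 4 and list the line as responsive to 100 nM MTDIA plus 20 µM MTA.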